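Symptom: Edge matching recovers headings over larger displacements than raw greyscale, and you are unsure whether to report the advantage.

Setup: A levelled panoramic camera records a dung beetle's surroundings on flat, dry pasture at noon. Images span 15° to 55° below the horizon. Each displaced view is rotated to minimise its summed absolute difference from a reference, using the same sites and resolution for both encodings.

Report the advantage. Such a result misleads when bright sky is in the frame, because edges discard uniform sky while raw pixels are dominated by its contrast with vegetation. Pixels then need their sky zeroed before comparison. Your images lie wholly below the horizon, so raw greyscale is already the right baseline. For each encoding, give the displacement at which 10% of sites exceed 22.5° of error, and check that other cutoffs agree. Limit the claim to the ground, resolution and camera attitude that you tested.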